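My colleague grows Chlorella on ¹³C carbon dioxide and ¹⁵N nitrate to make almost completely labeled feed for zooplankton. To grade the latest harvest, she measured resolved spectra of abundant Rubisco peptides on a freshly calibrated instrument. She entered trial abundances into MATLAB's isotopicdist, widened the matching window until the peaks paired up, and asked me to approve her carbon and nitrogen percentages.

I would refit before approving them. Her wide window probably accommodates simulator error, which can exceed 5 ppm for nearly fully labeled peptides when only isotopicdist's abundances are altered. It also lets incorrect carbon and nitrogen combinations score well. She should use emass to compute centroids directly, restore a 1 ppm window, and minimize the intensity mismatch over both enrichments. Because supporting evidence is slight, she should also run each program at 100% labeling and compare its answer with a hand sum of the isotope masses.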